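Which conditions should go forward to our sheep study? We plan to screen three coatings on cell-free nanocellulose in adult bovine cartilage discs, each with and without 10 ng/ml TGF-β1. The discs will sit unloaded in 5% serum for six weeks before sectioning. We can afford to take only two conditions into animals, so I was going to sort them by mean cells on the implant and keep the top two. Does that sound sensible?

That sort could put your most degraded cultures on top. Expect discs without TGF-β1 to have more eroded articular surfaces as well as more implant cells, though a causal link is unproven. Labs don't all agree on the pattern, so look for it in your screen. Give every section a blinded erosion grade (0 for smooth, 3 for total surface loss), using fresh discs as the reference, and list it beside the unadjusted count. Rank by counts among conditions with equally intact surfaces, and weigh both columns when choosing between the rest.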